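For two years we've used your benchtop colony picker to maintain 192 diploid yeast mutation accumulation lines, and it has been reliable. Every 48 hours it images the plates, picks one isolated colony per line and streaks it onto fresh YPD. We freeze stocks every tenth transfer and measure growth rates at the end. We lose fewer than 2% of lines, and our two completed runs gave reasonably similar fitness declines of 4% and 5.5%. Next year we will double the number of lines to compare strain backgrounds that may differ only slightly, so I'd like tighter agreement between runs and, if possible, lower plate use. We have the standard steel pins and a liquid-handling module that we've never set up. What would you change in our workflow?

I'd first change how the colony is chosen. If the picker favours large or round colonies, it selects against the mutations you're measuring, and that bias can shift with agar batch and lighting. Have it take the isolated colony nearest a fixed position, with size and shape limits as loose as reliable picking allows. Check saved images to see what it has been rejecting, and decide beforehand how to treat petites.

Check where the pin lands, too. Pickers usually aim for the starved centre, which can favour slower, stress-tolerant cells and exaggerate the decline, while the edge favours fast growers. I'd set up the liquid handler to resuspend the whole colony, rim included, so every cell has an equal chance. The effect is uncertain in yeast, so keep some pin-picked lines through one run and compare growth rates.

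Your 4% and 5.5% may already agree within error, so bootstrap across lines and then assay a subset of both runs together. If the gap disappears, the assay was the likely source. Next year, randomise all backgrounds across plates within every run, and measure each line on at least three days, with its own ancestor on the same plate. Estimate cells per colony every tenth transfer so you can express decline per generation, since backgrounds may complete different numbers of divisions in 48 hours. Assaying two intermediate stocks will also help define the slope.

To save plates, I'd trial the liquid handler for spotting dilutions. Mix each whole colony thoroughly into 200 µL of sterile water, make tenfold dilutions and spot about 5 µL of each to find the two or three that bracket 5 to 20 colonies. A rectangular plate could then hold roughly 12 to 24 lines, provided colonies can be lifted without touching neighbours. This costs tips and dilution plates, so if your software supports streaking four to eight sectors per plate, that may be cheaper. Keep the steel pins for streaking the suspensions. Keep the 48-hour schedule too, because shortening it makes slow growers easier to miss.

Before switching, run 24 lines both ways for five to ten transfers, comparing losses and cells per colony. Include blanks and alternate differently marked strains to reveal carryover. Finally, use your existing between-line variance to check that 384 lines can resolve the difference you care about. If they can't, compare fewer backgrounds with more lines each.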